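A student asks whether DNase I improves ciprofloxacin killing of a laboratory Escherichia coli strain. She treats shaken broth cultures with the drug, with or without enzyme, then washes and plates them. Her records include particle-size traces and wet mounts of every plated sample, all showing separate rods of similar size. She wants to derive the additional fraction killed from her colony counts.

One colony arises from one viable particle, however many cells it holds. Thus CFU = N/k, for N living cells averaging k per particle. Comparing combination (C) with antibiotic (A) gives CFU_C/CFU_A = (N_C/N_A) × (k_A/k_C). When an enzyme splits aggregates, as it can in staphylococcal biofilms, the last factor exceeds one and obscures killing. Her samples all contain separate rods, so both values of k are one and the factor drops out. The ordinary calculation therefore holds: the additional fraction killed is 1 − CFU_C/CFU_A.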